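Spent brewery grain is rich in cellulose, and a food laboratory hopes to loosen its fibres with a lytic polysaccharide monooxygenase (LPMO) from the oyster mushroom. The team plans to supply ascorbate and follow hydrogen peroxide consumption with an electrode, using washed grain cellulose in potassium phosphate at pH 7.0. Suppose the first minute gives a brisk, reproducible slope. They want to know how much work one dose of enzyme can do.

**1. Does the brisk slope show that the conditions suit the enzyme?**

No. In the fungal LPMO NcAA9C at pH 7.0, phosphate slows copper reduction by ascorbate about tenfold relative to MOPS and hastens inactivation on xyloglucan, yet the initial rate on abundant substrate is unchanged. One reduction supports several peroxide-driven cleavages, which hides the slow step. A standard assay with reductant and air can hide it too. The bacterial SmAA10A is little affected, so assume neither safety nor harm for the mushroom enzyme on cellulose.

**2. What would justify using phosphate?**

It must be compared with MOPS at matched pH on reduction, initial rate and lifetime. First, measure reduction by anaerobic stopped-flow fluorescence in each 50 mM buffer with 10–200 µM ascorbate. Next, follow peroxide by electrode in each buffer with 0.1 M KCl. Start from 50 nM enzyme, 4 g/L substrate, 100 µM H2O2 and 100 µM ascorbate, adapting the enzyme and cellulose loadings as needed. Record both the initial rate and the whole curve. If a curve flattens early, add fresh enzyme, since renewed consumption shows inactivation rather than reagent depletion.

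For a cheap first look, add 2 µM LPMO to 1 mM 2,6-dimethoxyphenol and 50 µM H2O2 in 50 mM MOPS with 0–500 mM phosphate, at pH 7.0 and 30 °C. Read slopes at 473 nm between 10 and 20 seconds later. A marked drop flags sensitivity. A steady rate makes slowed reduction unlikely but does not test lifetime.

**3. What should this team do?**

Their question depends on lifetime, and nothing in it requires phosphate, so they can skip the comparison by using the default buffer. They should run the electrode assay in 50 mM MOPS at pH 7.0, follow it to its plateau, replenishing reagents if those run out first, and report the peroxide consumed per enzyme under those conditions.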